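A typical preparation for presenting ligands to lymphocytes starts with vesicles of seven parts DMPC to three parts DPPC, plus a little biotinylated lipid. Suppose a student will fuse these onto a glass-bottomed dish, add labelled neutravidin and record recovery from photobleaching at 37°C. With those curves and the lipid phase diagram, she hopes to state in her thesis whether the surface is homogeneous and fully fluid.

Recovery curves arise as unbleached molecules replace bleached ones. Their height reflects how many molecules move, and their rate reflects how fast. The two can disagree: neutravidin on this blend returns completely, but diffuses roughly 15% more slowly than on a fully fluid membrane.

A phase diagram cannot fill the gap, because it omits the protein. The blend appears featureless when bare, yet shows structures smaller than 300 nm after neutravidin attaches. Their nature is unknown, and the evidence comes from limited imaging on a wafer, so the student must examine glass herself.

She should prepare DMPC dishes and intermediate blends with identical anchor content, verify similar protein fluorescence, and bleach replicates at 37°C. She should then compare both diffusion coefficient and mobile fraction with the DMPC values. To address homogeneity, she needs atomic force microscopy at that temperature before and after adding protein.

Her thesis should report any mobility shortfall larger than replicate scatter, and leave out "homogeneous" unless the protein-bearing surface looks so in those scans.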